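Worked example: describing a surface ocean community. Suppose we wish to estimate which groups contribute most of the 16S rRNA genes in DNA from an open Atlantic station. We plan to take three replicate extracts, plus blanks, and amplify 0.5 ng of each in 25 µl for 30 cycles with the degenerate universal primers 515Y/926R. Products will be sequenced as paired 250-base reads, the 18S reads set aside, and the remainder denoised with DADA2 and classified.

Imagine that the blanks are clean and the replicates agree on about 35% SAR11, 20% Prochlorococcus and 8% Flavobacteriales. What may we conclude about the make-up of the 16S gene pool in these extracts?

The polymerase and primers are meant simply to copy the genes, but they can also select among them. A primer mismatch or a persistent difference in efficiency would recur in every replicate, so agreement alone does not exclude bias. For scale, a 2% advantage per cycle sustained for 30 cycles would give about a 1.8-fold distortion. However, 515Y/926R match the three named groups well, including SAR11, and the products are short, similar in length and unremarkable in GC content. Degenerate positions anneal somewhat unequally, but shifts of several percentage points are more plausible than the roughly twofold errors needed to reorder these groups.

Tubes and reagents can adsorb scarce DNA or contribute their own. Yet 0.5 ng represents roughly a few hundred thousand small marine genomes, which is ample for groups at these abundances. Adsorption should be largely indifferent to taxon, and the clean blanks make substantial contamination unlikely.

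Read processing could also remove sequences selectively. The 16S product is about 410 bases including primers, so paired 250-base reads overlap by roughly 90 bases and should merge well with sensible trimming. The longer 18S products generally do not merge, but they have been set aside and do not belong in the denominator. Chloroplast sequences remain part of the 16S pool and should be labelled separately from cyanobacteria.

It is reasonable to conclude that SAR11 contributes about a third of the 16S genes in these extracts, Prochlorococcus about a fifth and Flavobacteriales somewhat under a tenth, together making up a little over 60%. These are approximate gene proportions, and a mock community would help put bounds on their accuracy. Differences in cell lysis and gene copy number would matter when converting them to cell abundances in seawater, but they do not affect this conclusion about the extracted DNA.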